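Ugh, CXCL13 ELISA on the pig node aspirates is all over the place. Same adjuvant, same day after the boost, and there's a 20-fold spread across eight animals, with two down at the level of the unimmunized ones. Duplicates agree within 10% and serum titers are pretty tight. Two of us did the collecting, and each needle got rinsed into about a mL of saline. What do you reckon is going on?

My bet is variable sampling. A needle holds only a few microliters, so small differences in how much node you recover become huge differences in a mL of saline. Your duplicates argue against ELISA imprecision, and tight titers make failed immunization unlikely. The two low samples may simply have missed the node.

First, sort the results by collector and pass number. Without suction, a first pass can recover less protein, less consistently, than a second into the same node. Then run total protein on the leftovers, using a micro BCA if needed. If the spread shrinks per mg of protein, it's mostly yield. Check any pellets or smears too, since few lymphocytes would support a miss. Pink samples can be good ones, but may mislead per mg, because blood adds protein without much CXCL13.

Next I'd suspect handling, as chemokines stick to plastic in plain saline, and freezing before spinning releases cell contents. Compare what each of you did. Some spread could also be real, especially if you sampled different nodes, because titers needn't track one node's germinal center activity.

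Next time, target the same draining node, ideally with ultrasound, and rinse two passes separately, each into a measured 250 to 300 µL of cold PBS in low-binding tubes. Default to the second pass's first rinse, but compare both passes initially, as the advantage is uncertain in pigs. Spin promptly, count the pellet and set aside some supernatant for total protein before adding BSA to 0.1%. If well-sampled nodes still vary widely, check germinal center B cells by flow or assay node homogenate at necropsy.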